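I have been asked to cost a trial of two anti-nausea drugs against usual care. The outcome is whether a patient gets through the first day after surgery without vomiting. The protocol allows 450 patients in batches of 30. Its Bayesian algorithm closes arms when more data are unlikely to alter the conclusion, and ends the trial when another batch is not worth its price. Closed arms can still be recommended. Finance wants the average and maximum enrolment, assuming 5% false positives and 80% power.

I could average the enrolment over simulations of the draft, but I might be pricing a design that misses its error target. Dropping by expected loss can raise familywise error even with all 450 patients and the same final decision. The likely cause, though unproven, is that a drug closed on a lucky streak keeps its estimate. The fix is a later first look, which changes the bill.

So I need to settle that first. I will check that a single analysis at 450 has enough power and some type I error to spare. Then I will turn on dropping, hold the total fixed, and grow the first stage by 30 until error under the null is at most 5%. After checking power, I will save each stage's gain and best decision under both scenarios.

Only then can I replay those runs over values of C/Q, the stage cost divided by the loss from a wrong decision, stopping whenever the gain is no greater. I will keep the largest value meeting both targets and validate it on new runs. Finance gets their null and alternative averages, plus the ceiling of 450.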